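To learn whether a protein domain activates genes, researchers attach it to the DNA-binding protein TetR and measure a reporter. In a rodent malaria parasite, however, TetR alone can switch the reporter on, for unknown reasons, making idle domains look active.

Likewise, RNA hairpins used to silence genes in fly neurons can activate the energy sensor AMPK even when they have no target, possibly by engaging the silencing machinery. Each tool does something regardless of the specific part it carries.

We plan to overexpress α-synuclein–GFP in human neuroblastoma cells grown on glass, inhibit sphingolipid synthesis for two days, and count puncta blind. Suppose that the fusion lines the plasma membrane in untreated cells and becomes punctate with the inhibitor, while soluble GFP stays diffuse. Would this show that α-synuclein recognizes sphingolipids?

Our comparison removes a whole burden along with the protein, so anything the burden causes will seem specific. Loading the membrane corresponds to placing TetR on DNA or expressing any hairpin, and soluble GFP doesn't reproduce it. We might therefore mistake disturbed trafficking for lipid recognition.

In yeast with disrupted sphingolipid synthesis, harmless GFP forms puncta and can turn toxic once it has a plasma membrane anchor, although soluble GFP is unaffected. Whether human cells do likewise must be checked. Express lipid-anchored GFP from the same vector, confirm that it reaches the plasma membrane at comparable abundance, and apply the same inhibitor. Report a general defect if it responds similarly, and consider specificity only for α-synuclein's excess over it.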